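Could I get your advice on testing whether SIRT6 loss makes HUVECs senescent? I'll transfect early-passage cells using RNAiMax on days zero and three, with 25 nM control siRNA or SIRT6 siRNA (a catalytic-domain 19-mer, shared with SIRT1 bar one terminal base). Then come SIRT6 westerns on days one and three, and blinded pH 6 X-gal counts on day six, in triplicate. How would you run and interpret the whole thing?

That match to SIRT1 stops me. Eighteen of nineteen bases, with the mismatch at an end, will usually support efficient cleavage, so at 25 nM you should expect to knock down both sirtuins. SIRT1 loss itself drives endothelial senescence, which pushes in exactly the direction you're looking for. You'd probably see SIRT6 fall by day three and more blue cells on day six, yet neither the control siRNA nor the SIRT6 western could tell you which gene was responsible.

I'd replace it with two or three non-overlapping siRNAs outside the conserved region, checked against the transcriptome and used separately at the lowest effective dose. Keep your schedule, blot for both SIRT6 and SIRT1, and add a day-six blot. Count X-gal blind in equally subconfluent cultures across three independent experiments, with EdU incorporation to confirm arrest.

If the independent sequences each increase senescence while SIRT1 is spared, you can reasonably attribute it to SIRT6 loss. Rescue with siRNA-resistant SIRT6 would clinch it.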